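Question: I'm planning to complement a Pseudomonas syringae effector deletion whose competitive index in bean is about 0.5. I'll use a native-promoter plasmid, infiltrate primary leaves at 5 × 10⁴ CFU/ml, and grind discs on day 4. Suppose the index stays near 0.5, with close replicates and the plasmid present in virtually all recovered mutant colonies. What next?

Best answer: Most people would blame plasmid loss, but your colonies would rule that out. I'd look instead at how little time you allow. A test that closes early lumps "not yet" together with "never". Normal mouse brain slices infected with prions, for instance, do lose neurons, but weeks after an endpoint adapted from slices that overproduce prion protein. Day 4 suits your defect, yet may understate recovery and make you doubt the right gene.

Even with the native promoter, complementation can show nothing on day 4, little or nothing on day 7, and look complete on day 14. That rests on few effectors, and altered gene dosage is only a possible explanation. Repeat with all three harvests, declaring day 14 primary. Compete mutant and complemented mutant separately against wild type each time. Rescue should bring the complemented index towards 1 while the mutant's stays low.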